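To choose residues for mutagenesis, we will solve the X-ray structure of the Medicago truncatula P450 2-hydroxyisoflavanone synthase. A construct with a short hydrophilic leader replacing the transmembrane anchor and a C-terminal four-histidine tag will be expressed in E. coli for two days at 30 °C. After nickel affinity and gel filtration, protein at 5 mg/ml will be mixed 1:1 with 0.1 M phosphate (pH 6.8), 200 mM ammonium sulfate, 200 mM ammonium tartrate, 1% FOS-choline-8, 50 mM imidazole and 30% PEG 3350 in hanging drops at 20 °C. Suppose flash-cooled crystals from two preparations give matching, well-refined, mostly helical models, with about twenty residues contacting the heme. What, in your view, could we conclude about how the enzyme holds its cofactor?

An X-ray map reports the average electron density of ordered molecules, whether or not they are active. One concern is therefore that truncation, detergent or crystallization has unfolded the enzyme and displaced its heme. Unfolded protein, however, would hardly give matching, well-refined helical models, and lost or loosely held heme would give absent or weak density. About twenty contacts is what a normally buried P450 heme should have. The anchor lies outside the catalytic fold, and FOS-choline-8 at 0.5–1% is below its critical micelle concentration of roughly 3%. A subtle change, such as protonation of the cysteine ligand, could escape detection but would scarcely alter the contact list.

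A more likely source of extra density is imidazole. It starts at 25 mM in the drop and rises towards 50 mM, enough to coordinate the iron in many P450s. Density on the distal face should therefore be tested as imidazole before being assigned to water. Its binding could shift the I helix and nearby side chains, which matters for interpreting the substrate pocket, but it should leave the proximal ligand and propionate contacts largely intact.

The models would thus support a sound description of how the enzyme holds its heme. The expected arrangement is a conserved cysteine coordinating the iron at roughly 2.3 Å, hydrophobic residues packing around the porphyrin between the I and L helices, and basic or hydrogen-bonding residues securing the propionates. These contacts are a reasonable basis for choosing mutations, with the distal pocket treated as probably imidazole-bound. How much each residue contributes would come from the mutants, using reduced CO difference spectra alongside activity assays to separate impaired heme binding from impaired catalysis.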